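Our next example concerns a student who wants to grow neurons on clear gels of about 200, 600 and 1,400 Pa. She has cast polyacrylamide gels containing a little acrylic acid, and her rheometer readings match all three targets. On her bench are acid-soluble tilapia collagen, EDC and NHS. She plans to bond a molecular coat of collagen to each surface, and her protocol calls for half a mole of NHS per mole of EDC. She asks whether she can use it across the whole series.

Most people would follow the coupling protocol as written, and here they would be right.

Recall when that ratio deserves suspicion. If you gel dilute, acidic tilapia collagen directly with EDC and NHS, the bonds they create carry the load. At NHS:EDC ratios of 0.5 to 1, stiffness then follows the dose irregularly. For that job, at 0.3 wt% collagen, you would fix the ratio at 0.1 and vary EDC from about 22 to 100 mM without neutralizing.

Now ask what carries the load in her dishes. It is polyacrylamide, already polymerized and measured. Her EDC merely activates carboxyl groups so that protein can attach, and a molecular coat contributes very little to bulk stiffness. She has no reason to change the ratio.

So she activates the gels with fresh EDC and NHS in MES buffer at her usual ratio of 0.5, rinses them, incubates them with collagen, and washes thoroughly. She treats all three alike, makes the routine check that coverage is comparable, and plates her neurons.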